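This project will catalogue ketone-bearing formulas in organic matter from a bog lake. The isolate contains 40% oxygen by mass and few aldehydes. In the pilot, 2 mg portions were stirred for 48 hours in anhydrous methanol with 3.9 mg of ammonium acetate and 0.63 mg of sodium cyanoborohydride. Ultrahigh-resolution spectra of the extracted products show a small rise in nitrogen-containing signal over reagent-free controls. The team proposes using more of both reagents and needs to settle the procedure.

Interpretation of the pilot. Weak amine labeling is ambiguous when reagents are in large excess, because the response can fall again at around 50 equivalents of ammonium and 10 of hydride per sample oxygen. Here each portion contains 2 × 0.40 / 16 = 0.05 mmol of oxygen and received only 1 and 0.2 equivalents. That is a tenth of the normal starting dose, so we will treat the pilot as short of reagent and increase both amounts as proposed.

Procedure. Each portion will receive 39 mg of ammonium acetate under argon, followed after 30 minutes by 6.3 mg of cyanoborohydride. The routine flanking doses and replicate controls will run alongside. After 48 hours, we will evaporate, acidify to pH 2 in a fume hood because of hydrogen cyanide, and extract.

Analysis. We will search for one to three increments of 1.0316 Da. Product-to-precursor ratios must exceed the control ratio by a factor that keeps control-versus-control detections below 1% of treated-versus-control detections. Ketone abundance will be reported as an approximate minimum.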